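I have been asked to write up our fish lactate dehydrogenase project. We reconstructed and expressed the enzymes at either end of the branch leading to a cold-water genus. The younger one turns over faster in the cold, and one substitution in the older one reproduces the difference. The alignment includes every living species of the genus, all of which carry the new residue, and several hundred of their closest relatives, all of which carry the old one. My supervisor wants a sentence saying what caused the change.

I need to support two claims: that the substitution has the effect, and that it happened on this branch. The mutant covers the first.

The second would worry me if the ancestors rested on a few scattered descendants. Those few might each have gained the residue separately, and the reconstruction could fold their gains into one early event. The mutant would still work, so the assay would never alert me. I would have to add sequences within each lineage, especially early-branching ones, and reconstruct again.

Here, though, the whole genus is already in the alignment. Its earliest branches have the residue, as do all the later ones, and the close outgroups lack it. There are no living descendants left to add, and nothing suggests separate gains. Dense sampling supports a single origin on the branch we tested.

I will go ahead with the existing ancestors and report their posterior probabilities beside the kinetics, as usual. My sentence will be: "This substitution reproduces the increase in turnover at low temperature and is its likely historical cause."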